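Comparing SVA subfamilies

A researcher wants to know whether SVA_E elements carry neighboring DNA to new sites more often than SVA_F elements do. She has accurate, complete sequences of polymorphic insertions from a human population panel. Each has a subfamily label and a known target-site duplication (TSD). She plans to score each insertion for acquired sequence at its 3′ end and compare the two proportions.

The comparison depends on detecting transductions equally well in both groups. A 30 bp minimum removes real events as short as 9 bp, often consisting only of the parent's TSD. Demanding unique alignment removes segments shared with siblings in the reference. One prolific parent affected by either rule could create an apparent subfamily difference.

Begin by aligning each insertion to its consensus. Retain all non-SVA sequence before the downstream TSD, except poly(A) and isolated tail substitutions. Leave repeats unmasked.

For short segments, select candidate parents by subfamily and shared variants. Accept a segment that matches the bases directly following a parent's tail, starting with the parent's TSD. Use unrelated SVA flanks to establish how short a match remains convincing, since the false-positive rate is unknown.

For longer segments, examine every strong hit. Those followed by poly(A), or enclosed with an SVA in one TSD pair, are probably transduced copies. The origin lacks these marks and usually exists in chimpanzee.

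Leave unmatched segments unresolved, then compare the subfamilies both with and without the short calls.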